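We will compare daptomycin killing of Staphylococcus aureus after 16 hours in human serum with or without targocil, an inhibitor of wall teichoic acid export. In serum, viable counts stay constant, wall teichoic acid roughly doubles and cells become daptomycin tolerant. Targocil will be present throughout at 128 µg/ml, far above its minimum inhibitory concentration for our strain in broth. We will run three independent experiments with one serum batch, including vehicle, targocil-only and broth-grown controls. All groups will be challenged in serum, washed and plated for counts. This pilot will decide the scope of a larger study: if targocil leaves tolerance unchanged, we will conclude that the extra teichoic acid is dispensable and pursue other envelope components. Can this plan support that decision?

The colony counts will report how many bacteria survive daptomycin. Unchanged survival would show that extra teichoic acid is dispensable only if the targocil-treated cells actually lacked it.

Several alternative explanations are already covered. The vehicle group controls for solvent, the targocil-only group reveals killing by the inhibitor, and washing limits drug carryover onto plates. Challenging every group in serum equalises daptomycin binding and calcium, while the broth-grown cells show that the challenge can kill. One serum batch limits generality but does not undermine this comparison.

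What remains is whether targocil blocks export under these conditions. The evidence offered is a large excess over the broth inhibitory concentration, which describes growing cells in a medium without serum proteins. Targocil is hydrophobic, so protein binding or limited solubility could leave only a small fraction of the nominal 128 µg/ml available, and its activity over 16 hours in serum is unmeasured. The margin might be sufficient, but nothing stated establishes that.

Could the targocil-only counts show that it worked? Targocil is mainly bacteriostatic, and counts in serum are already constant. A fully effective inhibitor and an inactive one could therefore give the same flat line. Unchanged tolerance would then fit either dispensable teichoic acid or teichoic acid that doubled as usual, and three concordant experiments would not separate them. That ambiguity falls on exactly the result you would use to drop this line of work.

As written, the plan cannot support that decision. Add a measurement of wall teichoic acid per cell at the start and after 16 hours in serum, with vehicle or targocil, using purified walls so that precursors trapped inside the cell are not counted. Move on to other envelope components only if targocil prevents the rise and tolerance persists. If the rise still occurs, the pilot has not tested the hypothesis, and teichoic acid should stay in the larger study.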